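Dilute an inhibited enzyme a hundredfold after one hour, and its activity may return. Wait twelve hours before diluting, and it may stay silent. Some mildly reactive inhibitors probably bind quickly but form their permanent bond slowly, so the short test mislabels them as reversible.

Cultured cerebellar neurons set a similar trap. Depleting the channel-associated protein DPP6 changes their resting conductance much less at nine days than after two weeks, probably because the effect grows with maturity. An effective knockdown can thus be dismissed.

The mechanisms differ, but both measurements are taken before the effect has had time to develop.

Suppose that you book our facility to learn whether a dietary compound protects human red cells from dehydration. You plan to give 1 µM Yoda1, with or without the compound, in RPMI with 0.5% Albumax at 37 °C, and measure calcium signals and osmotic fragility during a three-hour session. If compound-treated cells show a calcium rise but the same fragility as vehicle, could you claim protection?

The booking sets your endpoint, and a response still on its way looks just like one prevented. The calcium rise resembles the enzyme's prompt inhibition: it shows that something has begun, without showing that the later step has occurred. Like the young neurons, your cells would be assessed too soon. Here the error could flatter an inert compound, because cells given Yoda1 alone will also match vehicle.

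In RPMI/Albumax, this dose leaves fragility curves overlapping through roughly 3 hours, and dehydration becomes detectable at about 6. In saline with 2 mM calcium it takes only 30 minutes, probably because more calcium is available.

Please book readings at 0.5, 3, 6 and 24 hours, using about four donors with matched vehicle at each time. Bring a 30-minute saline treatment as your positive control. Assess protection only at times when Yoda1 alone has clearly shifted the curve in medium toward lower tonicity.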